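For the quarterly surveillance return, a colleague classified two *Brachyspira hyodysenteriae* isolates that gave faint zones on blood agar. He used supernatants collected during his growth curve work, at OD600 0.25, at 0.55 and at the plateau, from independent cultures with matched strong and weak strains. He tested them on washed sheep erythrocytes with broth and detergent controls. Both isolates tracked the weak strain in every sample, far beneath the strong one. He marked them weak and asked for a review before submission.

The weak calls are sound and can be submitted.

Such calls go wrong when they rest only on agar and a thin broth culture. A strain whose activity appears later in growth can look weak in both, however often the tests are repeated, and still match the strong reference in a denser culture. I therefore looked at when these supernatants were collected. They already cover the early point, the denser point and the plateau, each with matched controls. Neither isolate closes the gap or pulls away from the weak strain, so there is no late activity to pursue and no reason to grow them again.

The write-up can follow the normal format. Give percentage lysis as 100 × (sample − broth)/(detergent − broth), and list the comparison with the strong strain for each harvest, corrected for multiple comparisons. Show the variation among controls so that readers can judge the size of the differences. The entry should read "weakly haemolytic", which describes the laboratory phenotype and leaves open whether either isolate causes disease in pigs.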